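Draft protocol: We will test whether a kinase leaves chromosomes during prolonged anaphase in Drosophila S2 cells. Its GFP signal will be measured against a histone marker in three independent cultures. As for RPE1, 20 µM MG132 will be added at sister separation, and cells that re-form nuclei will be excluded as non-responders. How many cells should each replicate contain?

Comments: Your exclusion rule uses another cell type's clock, which counts late responders as non-responders. Methane-producing cultures can likewise take weeks longer on isotope-labelled hexadecane, for unknown reasons, and seem unproductive on the usual harvest date. S2 cells respond slowly to MG132, probably because of slow uptake, so they will exit first and your replicates will be empty. Onset dosing suits RPE1, but these cells need a head start.

1. Mark many metaphase cells, add 20 µM MG132 and follow them for two hours.
2. Include those entering anaphase about 30–60 minutes after addition, checking that they stay arrested.
3. Since the yield is unknown, set replicate sizes from this first cohort.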